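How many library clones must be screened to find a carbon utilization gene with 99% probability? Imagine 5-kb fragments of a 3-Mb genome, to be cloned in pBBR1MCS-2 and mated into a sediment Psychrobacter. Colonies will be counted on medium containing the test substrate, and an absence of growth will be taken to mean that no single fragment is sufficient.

A hit requires both a useful fragment and an established plasmid. Thus N = ln(0.01)/ln(1 − 5/3000), about 2,800, counts independent clones established in the recipient, and covering whole genes takes more. If establishment is zero, no library suffices.

On anecdotal evidence, that happens with pBBR1MCS-2 in some Psychrobacter, although D2 supports it and laboratories' outcomes diverge. So first mate the empty vector into your recipient, alongside a native-replicon shuttle if available. Keep the plain vector if it establishes; otherwise try the shuttle, under continuous selection.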